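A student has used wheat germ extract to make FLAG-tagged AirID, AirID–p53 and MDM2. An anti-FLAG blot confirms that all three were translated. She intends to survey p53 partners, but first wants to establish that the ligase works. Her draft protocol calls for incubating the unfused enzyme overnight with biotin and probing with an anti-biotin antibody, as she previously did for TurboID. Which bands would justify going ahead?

The answer follows from what it takes to produce a band.

1. The ligase converts biotin and ATP into reactive biotinyl-5′-AMP. This small molecule does not appear on a protein blot.

2. A band appears only after biotin becomes attached to an accessible lysine. Signal thus requires both catalysis and a suitable recipient, and a blank cannot tell her which was missing.

3. BioID and TurboID serve as their own recipients, and TurboID was evolved by selection for self-labelling. Unfused AirID gives no detectable self-labelling even when active. It may lack accessible lysines, although the cause is unresolved. Her draft therefore predicts a blank at roughly 35 kDa plus tags whether the enzyme works or not.

4. To separate those possibilities, she must supply a recipient. She should combine AirID, biotin, ATP and a protein bearing the AviTag acceptor peptide, choosing one that runs well apart from the enzyme. A substrate band exceeding that in a no-enzyme reaction demonstrates catalysis.

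5. Wild-type BirA also labels AviTag, so proximity labelling needs its own test. She should mix AirID–p53 with MDM2 for one hour at 26 °C, add 500 nM biotin and continue for three hours. MDM2 is the band to score. The fusion can also acquire biotin, plausibly on p53 itself.

6. Chance encounters and the extract can contribute signal too. She needs one control with unfused AirID, another with a non-interacting protein, and a no-template reaction to reveal endogenous biotinylated bands. A binding-defective p53 mutant would strengthen the case. She should choose a time that labels MDM2 clearly while leaving controls near background.

7. Specific MDM2 labelling justifies proceeding. Acceptor labelling alone directs attention to binding, fusion orientation or lysine access. Failure of both, given good expression, implicates the enzyme, biotin or ATP.

Evidence for the absent self-band is limited. She could look for traces with more biotin or more sensitive detection, but her decision should rest on the recipient bands.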